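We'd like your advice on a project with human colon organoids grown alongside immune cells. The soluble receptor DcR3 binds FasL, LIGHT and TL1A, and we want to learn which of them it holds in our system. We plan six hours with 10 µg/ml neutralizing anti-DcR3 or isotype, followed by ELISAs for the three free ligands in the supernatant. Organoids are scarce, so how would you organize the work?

Before spending organoids, find out which ligands your antibody can remove from loaded DcR3. Any that it leaves behind could read flat despite a large bound pool. There is a precedent on mouse FLT-1-Fc plates, where an antibody lowers retained VEGF-A signal but not PlGF-2 signal. The reason is unresolved and could be simple sticking, so treat this as something to check for with DcR3.

1. Incubate each ligand, initially at 2 ng/ml, in DcR3-Fc and identically blocked Fc-only wells for two hours at room temperature.
2. Keeping ligand constant, add antibody or isotype at 3, 10 and 30 µg/ml for six hours.
3. Wash, read within the linear range, and subtract Fc-only values. Improve blocking or detection if little isotype signal remains.
4. Verify that your supernatant ELISA standards are unaffected by antibody and silenced by excess DcR3.

Use your planned experiment for ligands that lose most of their receptor-dependent signal at 10 µg/ml. For the others, count a flat reading as inconclusive, and try DcR3 knockdown with confirmed protein loss or measure the complexes directly.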